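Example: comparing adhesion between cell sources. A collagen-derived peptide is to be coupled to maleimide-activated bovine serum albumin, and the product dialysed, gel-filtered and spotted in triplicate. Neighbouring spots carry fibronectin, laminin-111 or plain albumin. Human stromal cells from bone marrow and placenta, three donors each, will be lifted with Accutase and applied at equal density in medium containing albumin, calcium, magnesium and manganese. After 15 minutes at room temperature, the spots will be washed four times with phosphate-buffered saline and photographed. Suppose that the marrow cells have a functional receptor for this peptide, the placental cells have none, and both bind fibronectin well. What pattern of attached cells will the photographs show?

Fifteen minutes is short, so I first checked whether the cells can arrive and bind in time. A stromal cell 15 to 20 µm across settles at roughly half a millimetre per minute, so most cells in a layer a few millimetres deep will land with time to spare. Manganese-activated integrins can then grip within seconds to minutes, even at room temperature. Ligand is unlikely to run short: an adsorbed albumin layer holds roughly ten thousand molecules per square micrometre, against perhaps a few hundred receptors in the same area of membrane.

I also wondered whether leftover maleimide could tether cells through their surface thiols, since plain albumin would not control for that. To erase the difference between sources, enough groups would have to survive coupling, dialysis, gel filtration and spotting to hold receptor-negative cells through four washes. Maleimides hydrolyse over hours to days near neutral pH, and albumin in the medium offers competing thiols, so substantial tethering is unlikely.

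The washes could also weaken adhesion if your saline lacks divalent cations. However, brief rinses taking a minute or two in total should leave cells held by many bonds in place, and your assumption that both sources bind fibronectin well suggests that the handling is tolerable. A prolonged soak before photography would be more of a threat.

You should therefore see marrow cells covering the peptide spots in well-defined patches, while the peptide spots given placental cells stay nearly bare, like plain albumin. Both sources should densely cover fibronectin, showing that the placental cells are capable of attaching. Attached cells will be mostly round or just beginning to spread. Laminin-111 binding depends on each source's laminin receptors and cannot be predicted from your assumptions. Donors may differ in density, but the marrow-only pattern on the peptide should hold.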